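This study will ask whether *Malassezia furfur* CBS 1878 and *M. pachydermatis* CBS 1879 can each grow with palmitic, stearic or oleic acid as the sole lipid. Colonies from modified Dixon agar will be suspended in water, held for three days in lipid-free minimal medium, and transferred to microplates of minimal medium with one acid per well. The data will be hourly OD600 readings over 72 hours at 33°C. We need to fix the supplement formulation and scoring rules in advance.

All acids will be supplied at 1 mM in 1% Tergitol NP-40. In both strains, this carrier supports growth with oleic or palmitic acid and does not support it alone. We will not adopt Brij-58 from *Saccharomyces* protocols, because starved *Malassezia* in minimal medium can fail to grow on usable acids supplied in it. That failure is unexplained, and evidence for it is thin beyond *M. furfur* on oleic acid.

Every plate will carry Tergitol-only cultures, modified Dixon cultures and a cell-free blank for each supplement. After blank subtraction, an acid will score positive only if growth exceeds that strain's Tergitol-only control, since residual lipid may allow some division. Microscopy must agree, because palmitic and stearic acids form aggregates that blanks correct imperfectly.

Stearic acid may give less growth than palmitic acid even in Tergitol. Before any conclusion rests on absent growth, we will compare 1% Brij-58, 1% Tergitol and no detergent, each with and without 1 mM oleic acid, alongside Dixon medium. Remaining negatives will be reported as no growth under the stated conditions.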